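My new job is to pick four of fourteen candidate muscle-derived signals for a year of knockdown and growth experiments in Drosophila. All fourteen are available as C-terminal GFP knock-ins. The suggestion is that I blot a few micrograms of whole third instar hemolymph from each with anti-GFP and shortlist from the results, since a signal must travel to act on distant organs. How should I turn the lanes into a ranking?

A band forms only when enough protein reaches the hemolymph, still carrying GFP, to stand out from antibody background. Plenty of proven circulating proteins don't produce one in unenriched samples, with half or more being a fair ballpark. Ranking by bands could therefore cost me real signals before the functional work begins. RNA levels won't reliably explain the gaps either.

I need several known circulating proteins with matching knock-ins, run beside untagged larvae at my planned load and perhaps four times as much. I can't count on the bigger load rescuing anything. I'll count bands of the right size and compare knowns with candidates, load for load. If both do equally badly, detection failure could explain my blanks, though no individual blank becomes a confirmed signal. For knowns that stay invisible, a GFP pull-down comes first, and I'll have to see whether it works.

If some load shows almost all the knowns, I'll use it and move blank candidates down the ranking. If many are missing, blanks stay eligible, and I'll try another assay, such as targeted mass spectrometry, before choosing the four.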